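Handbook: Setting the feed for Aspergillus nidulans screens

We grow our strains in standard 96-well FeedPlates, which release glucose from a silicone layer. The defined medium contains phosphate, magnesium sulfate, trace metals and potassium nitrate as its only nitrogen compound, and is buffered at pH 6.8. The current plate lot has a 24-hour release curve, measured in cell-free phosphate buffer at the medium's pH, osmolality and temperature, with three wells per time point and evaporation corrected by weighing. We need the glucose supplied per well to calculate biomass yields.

Use the buffer curve for this screen.

1. Read the nitrogen source in the recipe. Ammonium at about 20 mM or more roughly halves measurable glucose delivery from standard plates, which makes an ammonium-free calibration misleading. This medium uses potassium nitrate, which causes no such reduction, so no correction is needed.

2. Run the cultures at the calibration temperature, pH and osmolality. Each can affect release, and the buffer already matches all three.

3. Fit m = v × t + m0 to the linear part of the curve, where m is glucose mass per well, v is the rate and t is time. Keep the intercept m0, because the initial burst also feeds the cells.

4. Evaluate the line at harvest, within the 24 hours covered, and subtract any residual glucose. Divide the biomass formed by this amount, since yield refers to glucose consumed.

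5. Confirm near-zero residual glucose and a low oxygen transfer plateau after the batch phase. Together, these show that the feed is limiting growth as intended.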